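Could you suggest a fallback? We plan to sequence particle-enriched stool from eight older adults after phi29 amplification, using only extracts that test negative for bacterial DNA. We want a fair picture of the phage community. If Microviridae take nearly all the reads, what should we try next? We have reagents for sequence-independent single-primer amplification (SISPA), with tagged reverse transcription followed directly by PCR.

Bacterial background is the usual concern with viromes, but your screening covers that. Ask instead whether your fallback picks its templates much as your first choice does. A substitute with the same requirement tends to fail on the same occasions. Electrophysiologists meet this when a mutant channel ignores calcium. Chemically similar strontium fails too, whereas cadmium opens it, possibly because it binds differently.

Both your methods need accessible strands for random primers. Microviridae are single-stranded already, which probably gives them a head start in reverse transcription, and carried-over primer may add the second tag. You could use up your extracts, see the same profile, and wrongly consider it proven.

Direct SISPA can be just as full of Microviridae as phi29, even with no second-strand synthesis. Switching is therefore neither a dependable cure nor a test for bias. Labs report mixed outcomes, so check on two extracts spiked with known amounts of single- and double-stranded DNA. Run both methods alongside a library made without preamplification, using a kit that accepts single strands, and adopt whichever best preserves the input ratio.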